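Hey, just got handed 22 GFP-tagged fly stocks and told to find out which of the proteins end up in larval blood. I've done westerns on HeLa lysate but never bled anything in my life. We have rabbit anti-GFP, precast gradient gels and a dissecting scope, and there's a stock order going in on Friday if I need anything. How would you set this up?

I'd run anti-GFP westerns on cell-free hemolymph beside the matching carcass to check expression. Practice on spare larvae, then do about six stocks per batch.

Rinse and dry ten wandering third instars per stock. On chilled Parafilm, tear their cuticles in 30 µl of cold PBS with protease inhibitors and about 0.1 mM phenylthiourea to prevent blackening. Let them drain without squeezing or nicking the gut. Spin at 4°C for five minutes at 1,000 g to remove blood cells, then clear the supernatant at full speed. Heat in sample buffer and load two or three larvae's worth beside half a homogenized carcass.

Include untagged larvae and a cytoplasmic GFP leakage control, and probe for tubulin to catch tissue contamination. Expect each protein's size plus 27 kDa, and repeat positives with fresh bleeds. Abundant serum proteins around 75 to 80 kDa make a handy Ponceau loading check but can distort nearby bands.

Tag cleavage, misfolding and background may hide half or more of circulating proteins. Estimate your own miss rate with at least five known blood proteins of varied abundance, tagged like your stocks, and judge your hit rate against theirs. Call blanks "not detected, inconclusive", even for highly expressed genes. For faint or blank candidates, enrich from 30 to 50 larvae with GFP nanobody beads.

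On Friday, order two pairs of No. 5 forceps, phenylthiourea (toxic, so weigh it in a hood), inhibitors, anti-tubulin and any missing control flies, including those five lines. Flip your stocks now, since larvae take about five days at 25°C.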